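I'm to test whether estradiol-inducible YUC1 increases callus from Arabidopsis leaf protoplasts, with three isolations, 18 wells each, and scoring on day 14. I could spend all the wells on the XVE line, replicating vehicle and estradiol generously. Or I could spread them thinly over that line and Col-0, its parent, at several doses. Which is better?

The first option trusts that suppressed means stopped, yet suppression often leaves enough behind to shift a measurement. I remember a chloride channel mutant whose slow gate supposedly never shuts. It still shuts frequently, distorting estimates of the other gate's behaviour.

My equivalent would be YUC1 expressed without estradiol, which can already increase callus. Generous replication would give me a precise underestimate, and I could wrongly report no benefit.

I'll take the second option and compare the line with Col-0 at each identical treatment, zero included. Each genotype gets one untreated well, plus vehicle, 0.1, 1 and 5 µM estradiol at each of two times. I'll use plating and roughly day 4, since inducing just ahead of the first divisions can be more effective.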